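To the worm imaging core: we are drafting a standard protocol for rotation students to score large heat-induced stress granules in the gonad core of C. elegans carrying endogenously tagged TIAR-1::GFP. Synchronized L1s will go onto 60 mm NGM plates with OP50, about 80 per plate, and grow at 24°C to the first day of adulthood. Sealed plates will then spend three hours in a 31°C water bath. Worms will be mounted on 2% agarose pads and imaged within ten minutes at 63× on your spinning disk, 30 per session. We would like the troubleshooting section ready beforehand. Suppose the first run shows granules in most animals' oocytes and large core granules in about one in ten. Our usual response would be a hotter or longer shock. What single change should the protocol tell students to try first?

Granules in most oocytes would tell me that the reporter is visible and can condense, while the core is responding weakly or losing its granules before I see them. A harder shock is one remedy, but the worms have a history before they reach the bath.

Eighty L1s on a normally seeded 60 mm plate shouldn't run out of food, so starvation seems unlikely. They could be slightly young, but animals with oocytes should have a developed core. They do, however, spend their whole larval life at 24°C, near the top of the normal range. Warm rearing increases heat tolerance, and it leaves a step of only 7°C to the shock, against 11°C from the usual 20°C. Acclimated animals might therefore experience 31°C as a fairly mild stress. Oocytes, which readily condense their stored RNA and protein, could still respond while the core stays below threshold.

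Next comes the bath. Agar takes time to warm, but that lag is small against three hours in water. On the pad, granules can dissolve as the worms recover, though I wouldn't expect large ones to vanish from nine animals in ten within ten minutes. Mounting can itself induce granules, which might contribute to the oocyte signal but wouldn't explain an empty core. At the microscope, large core granules should be well within reach of a 63× spinning disk.

That leaves too little effective stress, which I could address at either end. Going hotter might work, but it risks damaging the gonad and producing aggregates that beginners would score as stress granules. Going longer extends an already long exposure and allows more time to adapt. Cooler rearing removes the suspected acclimation at the cost of some growth time.

I'm moderately confident in this choice, since acclimation is an inference. I'd have the protocol say: "If large core granules are rare, grow the worms at 20°C from L1, allow the extra time to reach the same adult stage, and repeat the same three hours at 31°C."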